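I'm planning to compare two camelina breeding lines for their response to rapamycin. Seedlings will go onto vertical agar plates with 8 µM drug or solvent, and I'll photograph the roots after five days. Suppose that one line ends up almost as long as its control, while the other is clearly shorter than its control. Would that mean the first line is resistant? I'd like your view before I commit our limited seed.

Follow each line's daily growth before calling either one resistant. Your supposed result would show a difference in five-day growth after one dose. The first line might barely respond, or it might be inhibited just as strongly at first and then recover.

Such recovery occurs in wild-type Arabidopsis on vertical Phytagel, where inhibition by 10 µM rapamycin disappears after one or two days and the six-day total shows almost nothing. Your species, medium and dose differ, so treat this as a risk and check it as follows.

1. Prepare drug and control plates for both lines, all with 0.1% DMSO. Reserve enough seed for independent repeats.
2. Mark every root tip on the back of the plate at transfer, and again at the same time each day.
3. Scan the plates on day five and measure along each root between successive marks. Work with these increments, because cumulative lengths carry an early setback into later days and obscure recovery.
4. For each line and day, divide mean growth on rapamycin by that line's mean growth on solvent that day. A value of 1 means that treated roots kept pace with their controls.
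5. Plot the ratios against time. If the first line stays near 1 while the second is inhibited, it is less sensitive under these conditions. If it dips and then returns towards 1, it did respond, and its total diluted the effect.
6. If both curves hold steady, or fall and stay down, compare total growth relative to controls.
7. If either recovers, report both time courses and check whether the early inhibition is large and repeatable enough to separate the lines.

If it passes that check, first try one window in which the drug still acts, probably the opening day or two. Use the same window for both lines, and report any difference as an early response rather than lasting resistance.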